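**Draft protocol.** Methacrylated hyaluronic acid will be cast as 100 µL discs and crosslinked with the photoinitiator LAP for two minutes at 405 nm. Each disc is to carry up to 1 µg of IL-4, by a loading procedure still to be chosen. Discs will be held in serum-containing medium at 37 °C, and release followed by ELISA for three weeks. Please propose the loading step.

**Comments.** This pairs a very small payload with a matrix that sets by radical chemistry. Losses too slight to register with concentrated proteins can swallow such a payload whole.

In PEG diacrylate cured with Irgacure 2959, dilute cytokines can give under 2% detectable release, probably through radical damage or tethering. Your polymer, initiator and exposure differ, so here this is a suspicion. If it holds, premixed IL-4 would emerge poorly, and its loss could pass for strong retention. Loading after the cure should therefore be the default.

1. Cure protein-free discs, wash thoroughly in PBS, sterilise, and rinse three times.
2. Soak each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C, measuring uptake against a gel-free tube.
3. Follow release. If it is too brief, try adding anionic 3-sulfopropyl acrylate to the blank precursor. At 5%, its potassium salt gives weeks of release from PEG diacrylate, but your already anionic gel needs its own titration.
4. Consider premixing only after assaying IL-4, at its real concentration, illuminated with and without LAP. If the initiator lowers the signal, keep to soaking.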